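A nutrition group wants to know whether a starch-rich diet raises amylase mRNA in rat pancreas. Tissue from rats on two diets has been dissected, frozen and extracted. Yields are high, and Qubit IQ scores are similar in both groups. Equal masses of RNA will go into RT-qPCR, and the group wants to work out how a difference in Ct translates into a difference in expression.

Whole pancreas consists mainly of acinar cells, so RNase can cut its RNA during collection. Suppose a sample originally held N target copies, and a fraction f remains amplifiable. With fractional primer efficiency E, the threshold T is reached when

T = N × f × (1 + E)^Ct.

If sample B lags sample A by d cycles, it follows that

(1 + E)^d = (N_A / N_B) × (f_A / f_B).

At perfect efficiency, three cycles could mean eightfold lower expression or eightfold less surviving template. A reference gene has its own f, so normalization need not separate them.

We therefore need independent evidence of integrity. Yield counts fragments, and IQ can stay acceptable despite severe breakage. Electrophoresis displays fragment size directly. Measure each sample's RNA integrity number (RIN), require similar values between diets, ideally 7 upward, and recollect those under 5. Presume damage beforehand, as with neonatal pig islets on days 0 and 1, where RIN runs around 2 to 3.

IQ's shortcomings are not well characterized across tissues. To validate it here, compare IQ, RIN and reference Ct on rat pancreas RNA spanning intact to heavily degraded.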